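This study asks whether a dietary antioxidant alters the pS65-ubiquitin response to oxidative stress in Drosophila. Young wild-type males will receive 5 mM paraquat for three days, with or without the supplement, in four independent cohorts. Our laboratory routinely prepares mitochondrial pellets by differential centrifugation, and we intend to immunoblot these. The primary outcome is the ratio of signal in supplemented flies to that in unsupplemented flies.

We will use the mitochondrial pellets as intended. Enrichment becomes misleading in untreated parkin-null flies, whose chronically damaged, swollen mitochondria appear to escape collection, making whole-animal lysate necessary. Our animals are wild type and their signal is induced by paraquat, a condition in which fractions recover the mark well. We will clear cold homogenates at 1,000 × g, pellet at 10,000 × g, and blot equal protein, keeping protease and phosphatase inhibitors present throughout. After total-protein normalisation, we will calculate the ratio within each cohort and report its geometric mean and confidence interval.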